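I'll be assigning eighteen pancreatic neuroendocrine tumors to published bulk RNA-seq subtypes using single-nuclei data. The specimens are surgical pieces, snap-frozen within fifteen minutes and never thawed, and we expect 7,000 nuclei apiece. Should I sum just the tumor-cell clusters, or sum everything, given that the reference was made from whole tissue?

Best answer: Degraded RNA is the usual fear with pancreatic specimens, but your rapid freezing makes it a lesser concern. The weaker assumption is that taking something apart and adding up what you retrieve restores the original. When some parts are retrieved more readily than others, the sum is reweighted and may match the wrong standard.

In pheochromocytoma and paraganglioma, normal nuclei can shift a tumor away from its subtype, probably for this reason. Your acinar cells, fibroblasts and leukocytes might do likewise, giving you a label that reflects the tumor's surroundings. That remains a suspicion in pancreas, and reports from different labs don't all agree.

Start with the tumor-only sum, even against a whole-tissue reference. Confirm those clusters with inferred copy number as well as markers, since normal islets also express neuroendocrine genes, then add their raw counts. Make the sum of everything as a comparator. Check whether any subtype is defined mainly by stromal or immune genes, because the tumor-only default may fail there. Finally, sequence bulk RNA from several of your specimens and see which construction recovers their assignments.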